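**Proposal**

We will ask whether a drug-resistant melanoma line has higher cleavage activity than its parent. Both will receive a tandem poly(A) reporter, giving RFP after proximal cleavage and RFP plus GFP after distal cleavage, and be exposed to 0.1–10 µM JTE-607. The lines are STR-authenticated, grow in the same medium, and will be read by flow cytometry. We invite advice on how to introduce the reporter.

**Review**

A mix-up between lines would be the usual concern with a resistant derivative, but authentication covers that.

The open choice matters because the claim rests on a contrast between cell backgrounds, read through an artificial gene. When such a gene remains outside the chromosomes, the contrast can be muted, including the contrast in response to a perturbation. There is no tested explanation.

With a quick transfection, your two dose curves could both fall convincingly but lie too close together. You would take the fall as validation, and wrongly reject altered processing as a feature of resistance.

Although the evidence is limited, transient poly(A) reporters can mask line differences despite responding to inhibitors and site strength, and piggyBac integration can recover them. Please specify an integrated, doxycycline-inducible reporter and a control without the proximal site, each in three independent pools per line. Lowering the plasmid dose is not an established substitute. Select for about two weeks, then induce both lines together and read at about 48 hours. The more active line should show the steeper fall in control-corrected log2(RFP/GFP), which you should check against endogenous isoform ratios.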